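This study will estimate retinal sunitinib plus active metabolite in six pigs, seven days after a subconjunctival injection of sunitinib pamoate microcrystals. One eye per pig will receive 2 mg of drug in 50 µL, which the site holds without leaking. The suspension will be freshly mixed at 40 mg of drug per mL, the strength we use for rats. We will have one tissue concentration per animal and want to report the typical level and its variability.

Injection volume is a concern when a fixed dose of these crystals is diluted into a large bleb, which costs most of the one-week retinal level in albino rats and rabbits. Here the suspension stays at full strength. The 50 µL is simply what 2 mg occupies at 40 mg/mL, and the larger eye retains it, so there is no excess diluent to remove.

We will therefore dose as planned. We will sum drug and metabolite for each retina and report the individual values, their geometric mean and its 95% confidence interval.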